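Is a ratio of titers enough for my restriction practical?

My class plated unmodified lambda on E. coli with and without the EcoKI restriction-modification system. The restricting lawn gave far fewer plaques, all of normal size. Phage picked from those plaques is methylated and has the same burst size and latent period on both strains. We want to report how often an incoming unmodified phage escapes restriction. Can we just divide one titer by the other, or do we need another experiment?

Yes, you can divide the titers.

Plaque counts become misleading when a defense lets infections proceed but reduces the progeny from each one. Plaques can then appear in normal numbers even though the phage is held back in every cycle. That is why you would measure multiplication in liquid before calling an unfamiliar gene weak or inactive.

Your description rules that out. Once a phage escapes, its descendants are methylated and multiply equally well on both hosts. There is no continuing loss of yield hidden inside those plaques. The outcome is settled at the first infection, and each plaque marks one escape, which is the event you want to count.

Calculate each titer as plaques / (volume plated in mL × dilution), writing a thousandfold dilution as 0.001. Efficiency of plating is the titer on the restricting strain divided by the titer on the nonrestricting strain. Work this out for each independent replicate, then give the mean and spread of the log10 ratios. That estimates the escape frequency under your plating conditions, and no further assay is needed.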